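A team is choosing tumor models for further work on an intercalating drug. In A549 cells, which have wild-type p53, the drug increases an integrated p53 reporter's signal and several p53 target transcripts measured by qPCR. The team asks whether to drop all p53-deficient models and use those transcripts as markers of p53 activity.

1. Do these data justify either decision?

No. Intercalators that disrupt nucleosomes, doxorubicin among them, can trigger integrated reporters without p53. At least one triggers endogenous targets likewise, so both assays could mislead together.

2. Which experiment should come first?

Repeat both in matched wild-type and knockout cells. Include bleomycin, which damages DNA without histone eviction and should activate the reporter only with p53 present.

3. How should the outcome guide them?

Abolished induction supports the markers. Persistent induction undermines them and this reason for dropping models. Findings vary across laboratories, so check each model directly.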